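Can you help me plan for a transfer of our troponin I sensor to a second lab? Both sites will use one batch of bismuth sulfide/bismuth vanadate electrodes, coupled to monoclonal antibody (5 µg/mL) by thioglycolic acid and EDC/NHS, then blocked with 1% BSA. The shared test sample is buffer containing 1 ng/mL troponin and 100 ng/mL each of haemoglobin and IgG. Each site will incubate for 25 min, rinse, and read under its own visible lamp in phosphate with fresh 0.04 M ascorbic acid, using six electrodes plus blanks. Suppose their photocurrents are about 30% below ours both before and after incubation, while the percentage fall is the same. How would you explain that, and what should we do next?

The useful clue is that the gap exists before the sample touches the electrode. With a shared electrode batch and fresh ascorbate, the obvious remaining difference is illumination. Lamp output, spectrum, distance and illuminated area can easily change photocurrent by 30%. For a small source, about 20% more distance would be enough. A factor that multiplies both readings cancels in the percentage fall.

That cancellation could fail if brighter light made ascorbate transport through the protein layer more limiting, so that the same bound troponin suppressed a different fraction of the current. Your matching percentage falls indicate that any such effect is small at 1 ng/mL, although they do not test the ends of the range.

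Haemoglobin or IgG might also stick and contribute to the fall at both sites. However, 100 ng/mL is very little protein for a surface already blocked with 10 mg/mL BSA and then rinsed, so a substantial contribution is unlikely. Neither protein could cause a difference that precedes incubation.

I would read this as lower effective illumination at the second lab, with the sensor's relative response transferring successfully. Compare irradiance at the electrode position, lamp spectrum and exposed area, then adjust the distance or swap lamps to confirm. If the gap survives matched lighting, check the reference electrodes and contacts. Report the blank-corrected percentage fall against each electrode's own baseline, and have the second lab run its own standard curve with shared low and high controls. You should not need to change the antibody coupling or blocking.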